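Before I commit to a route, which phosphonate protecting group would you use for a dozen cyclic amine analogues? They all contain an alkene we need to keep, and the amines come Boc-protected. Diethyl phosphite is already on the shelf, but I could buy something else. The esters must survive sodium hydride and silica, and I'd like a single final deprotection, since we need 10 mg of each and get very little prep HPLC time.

I'd use the diethyl esters. They tolerate sodium hydride and silica, and TMSBr followed by methanol normally removes both ethyls and the Boc while sparing the alkene. The released ethyl bromide can give N-ethyl amine that is hard to remove without HPLC, so trap it with 3-mercaptopropyl silica plus triethylamine, starting with 3 to 4 equivalents each.

Use 8 to 10 equivalents of TMSBr in dry acetonitrile, from 0 °C to room temperature for 12 to 48 hours. Filter and evaporate before adding methanol to limit the alkene's exposure to HBr. Rinse retained product off the silica with aqueous methanol, and finish any surviving Boc with brief TFA treatment. Desalt by catch and release on Dowex 50 to avoid HPLC.

Try your most acid-sensitive analogue first, with and without the additives, checking for N-ethylation and an intact alkene. If it is clean without them, simply triturate the salts. Bring through 40 to 50 mg of each precursor. If HBr or alkylation causes trouble, di-tert-butyl esters come off with Boc in TFA alone, although they are bulkier to install and less stable on silica. Avoid benzyl routes that rely on hydrogenolysis.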